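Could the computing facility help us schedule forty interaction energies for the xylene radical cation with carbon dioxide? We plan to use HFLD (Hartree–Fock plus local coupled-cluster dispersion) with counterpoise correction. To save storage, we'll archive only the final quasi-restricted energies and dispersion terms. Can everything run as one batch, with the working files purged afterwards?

Your archive keeps only the form of the data that the last stage needs. That commits every term to that stage's restrictions, even where an earlier result would serve better.

Here you'd lose the unrestricted (UHF) energies from which the work starts. For aromatic radical cations with water, these give better HFLD totals, possibly through spin polarization. With carbon dioxide that's only a suspicion, of unknown sign, but purging could leave you repeating forty sets of calculations.

Only dispersion needs the restricted determinant, and UHF is the better default for the rest, whatever its record in MP2. Please archive UHF energies and ⟨S²⟩ for complexes and fragments, and add dispersion to the counterpoise-corrected UHF difference. Schedule one pilot against DLPNO-CCSD(T), which should show whether that is accurate enough, before releasing the batch. Book time for restricted-reference comparisons only if contamination turns out strong, with deviations around 0.2 as a warning.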